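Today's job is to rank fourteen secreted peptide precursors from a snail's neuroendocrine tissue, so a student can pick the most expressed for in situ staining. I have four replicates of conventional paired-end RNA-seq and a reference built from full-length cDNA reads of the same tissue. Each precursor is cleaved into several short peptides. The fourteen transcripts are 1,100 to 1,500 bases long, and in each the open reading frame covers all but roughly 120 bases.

Can I just sort on transcript TPM? That goes wrong for peptide genes when a small coding region sits beside a long 3′ UTR that draws most of the reads. The total then says little about how much RNA encodes the peptide, and I would have to rank by coding-region depth.

Here, though, the reading frames take up about nine tenths of every transcript. The finished peptides are short, but their precursors fill the messages. Since the models come from full-length reads of this very tissue, I have no reason to suspect missing ends either. There is no long UTR in which reads could accumulate, and trimming off 120 bases would give me nearly the same numbers.

So I'll quantify against the whole reference as usual, average TPM across the four replicates and sort the fourteen. I'll include the replicate values so the student can see which neighbours are effectively tied. The column will be labelled as precursor RNA abundance, which is just what matters for choosing in situ targets.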